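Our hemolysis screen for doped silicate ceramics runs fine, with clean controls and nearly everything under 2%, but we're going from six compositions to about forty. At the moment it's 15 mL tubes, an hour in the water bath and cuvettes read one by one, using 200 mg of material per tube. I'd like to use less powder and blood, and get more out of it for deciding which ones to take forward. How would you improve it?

I'd add a 24-hour reading, move to 96-well plates and run a dose series, since one condition where everything passes can't rank your materials. Reactive silicates keep altering the medium, so compositions that pass at one hour can differ widely by the next day.

Keep your current powder-to-liquid and blood ratios as the anchor, and scale to 250 µL. If you now use 10 mL, that means 5 mg per well. Test that dose, a quarter of it and four times it in triplicate, which takes about 80 mg per composition per time point.

Sieve to a common size range and dispense from freshly made, stirred slurries with wide-bore tips. Seal and shake separate 1-hour and 24-hour plates at 37 °C, spin at about 800 g for ten minutes, and transfer 100 µL to a flat-bottom plate. Read at 540 nm, subtracting 700 nm for haze. Put negative, full-lysis and reference ceramic controls on every plate, plus powder-only blanks. If powders settle too quickly or you lack a plate rotor, use microtubes.

Measure supernatant pH, and check lysate recovery at 24 hours, since powders can adsorb hemoglobin. First run your original six in both formats to confirm agreement and see whether the longer incubation separates them. If everything lyses overnight, lower the doses or try eight hours.

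Rank at 24 hours by the dose reaching 5% hemolysis, or by hemolysis at the top dose. Sealed wells probably exaggerate damage, so late lysis doesn't prove harm in vivo. Then repeat the best eight or so with three donors and test their extracts on your target cells, which may separate them further. Confirm finalists in your tube assay at both times.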